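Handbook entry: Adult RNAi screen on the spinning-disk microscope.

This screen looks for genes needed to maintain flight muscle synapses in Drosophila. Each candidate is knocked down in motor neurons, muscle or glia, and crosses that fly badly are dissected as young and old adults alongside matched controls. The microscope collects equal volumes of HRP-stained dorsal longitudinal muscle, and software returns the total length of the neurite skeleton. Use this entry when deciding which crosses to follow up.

1. Add Synapsin and dPak stains, because HRP also labels branches whose synapses have deteriorated.
2. Segment boutons from HRP only, so that depleted ones still count.
3. Compute 100 × positive boutons / all boutons per marker, fixing thresholds from young controls to keep ages comparable.
4. Rank crosses by age-related marker loss beyond their controls, since this tracks decline more consistently than length.
5. Never require shortening for a hit, because knockdowns can move length either way. Evidence is limited, so pilot each driver.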